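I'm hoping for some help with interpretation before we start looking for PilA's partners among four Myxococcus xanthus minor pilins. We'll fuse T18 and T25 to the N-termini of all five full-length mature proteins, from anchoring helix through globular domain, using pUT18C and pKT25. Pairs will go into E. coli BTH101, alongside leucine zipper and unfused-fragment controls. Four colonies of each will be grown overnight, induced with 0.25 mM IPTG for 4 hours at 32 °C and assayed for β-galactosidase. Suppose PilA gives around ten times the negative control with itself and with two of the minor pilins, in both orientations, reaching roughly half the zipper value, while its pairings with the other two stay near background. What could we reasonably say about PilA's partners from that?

I start from what β-galactosidase reports, which is cAMP made when T18 and T25 meet in the cytoplasm. These vectors put the fragments ahead of the mature pilin's hydrophobic helix, so they should stay cytoplasmic while the helix spans the inner membrane and the globular domain faces the periplasm. With the prepilin leader absent, peptidase processing shouldn't remove them. The geometry suits the question.

Could sharing a membrane, or having generically sticky helices, produce the signal? Overexpressed membrane fusions can exceed a soluble negative control, so I ask what I would see with no selective binding at all. All five proteins have similar anchors and use the same vectors, so PilA should give broadly similar signals with each. Instead, two pairings stay near background while three reach tenfold higher, about half the zipper value. The quiet pairs act as closely matched membrane controls. For crowding to explain the split, both quiet proteins would have to be scarce or badly inserted with either tag, while chance encounters drove the others to a substantial fraction of the zipper signal. That is possible, but less likely than selective association.

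Poor expression or folding matters more for interpreting the negatives themselves. A minor pilin might be unstable in E. coli, or need another Myxococcus protein before it can bind PilA. Blotting the fusions in membrane fractions, or finding that each quiet pilin gives a signal with another partner, would help show that they were available to interact.

I would say that PilA self-associates and interacts selectively with two of the four minor pilins in the bacterial two-hybrid assay, making those two its likely partners, probably through direct contact. For the other two, I would report that no interaction was detected. The result doesn't give affinities, locate the contact to helix or head, or establish their order in the native pilus, but I would go ahead as planned.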